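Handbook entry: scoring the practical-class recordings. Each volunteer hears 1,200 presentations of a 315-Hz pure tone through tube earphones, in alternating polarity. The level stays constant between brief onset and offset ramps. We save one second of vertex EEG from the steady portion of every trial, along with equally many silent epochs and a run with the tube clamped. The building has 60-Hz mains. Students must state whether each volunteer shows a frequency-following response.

The natural first move is to test the spectrum at 315 Hz, and here that is correct. Testing only that frequency can miss responders when a tone is amplitude-modulated, because some listeners respond detectably only at a sideband, the carrier plus or minus the modulation rate. This tone has constant amplitude, so there are no sidebands to test.

1. Average each polarity and subtract the averages, because adding them would cancel the 315-Hz response.
2. Fourier transform the full second without padding. It holds whole cycles, which keeps the response in one bin.
3. Divide the power at 315 Hz by the mean power of ten bins on each side, which estimate the local noise.
4. Accept ratios above 3.23, the 0.05 cutoff for F(2, 40). A single target needs no correction.
5. Score the silent and clamped recordings identically to check for false positives and earphone leakage.
6. For a negative result, review noise and trial count, then write "not detected," since a missing peak does not establish impairment.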